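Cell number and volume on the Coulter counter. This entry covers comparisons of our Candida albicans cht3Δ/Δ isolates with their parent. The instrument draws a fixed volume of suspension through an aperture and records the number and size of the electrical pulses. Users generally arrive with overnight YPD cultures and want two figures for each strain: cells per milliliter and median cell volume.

Running those cultures would make the mutant seem larger and scarcer than it is. Its cells stay connected in YPD broth, and each cluster produces one pulse reflecting their combined volume. Change the growth conditions first.

1. Streak every strain on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar) and incubate for 24 hours at 30°C. The mutant appears to separate normally on this medium, whereas sonication may not split chains that have already formed.
2. Restreak on fresh Winge agar for 14 hours at 30°C, so that all samples are of equal age.
3. Scrape into PBS, wash and resuspend. Avoid any liquid culture, because YPD allows clustering and liquid Winge can induce filaments.
4. Count cell bodies in a few hundred particles under the microscope, as the evidence for this method is only qualitative. Cells per particle should match the parent. If clusters remain, size individual cells from images.
5. Dilute in filtered electrolyte and run the samples. Record the medium and growth phase, because both affect cell size.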